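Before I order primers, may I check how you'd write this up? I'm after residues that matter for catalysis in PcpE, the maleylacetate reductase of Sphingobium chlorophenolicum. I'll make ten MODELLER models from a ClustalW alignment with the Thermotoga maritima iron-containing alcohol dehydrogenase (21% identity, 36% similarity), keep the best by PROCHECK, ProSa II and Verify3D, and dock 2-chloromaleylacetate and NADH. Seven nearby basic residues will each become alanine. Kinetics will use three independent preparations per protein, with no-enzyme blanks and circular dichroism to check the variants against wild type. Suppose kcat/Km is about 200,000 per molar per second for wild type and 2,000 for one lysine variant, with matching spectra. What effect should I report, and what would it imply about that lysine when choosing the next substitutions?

Let's start with what the model relies on. Homology modelling works best with close relatives, where the alignment is secure and the active site is conserved. At 21% identity, we can probably trust the fold, but loops and alignment register may be wrong, and good geometry scores won't exclude that. Our template also uses a metal to handle an alcohol, while PcpE reduces a carbon–carbon double bond in a dicarboxylate. So the docked contacts are tentative. That affects which residues we pick and how we explain them, but a measured loss of activity stands however we chose the residue.

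Next, could the variant simply be damaged? To explain the whole drop through inactive protein, we would need about 99% of it to be inactive in all three preparations. Matching circular dichroism spectra make gross misfolding on that scale very unlikely, although they cannot exclude a local rearrangement.

We should also ask whether the assay counts what we assume. Reduction of 2-chloromaleylacetate yields maleylacetate, which can consume a second NADH. If that contribution differed between proteins, it could shift our ratio by at most about twofold, which is small beside the observed effect.

So we report a roughly 100-fold fall in kcat/Km, to 1% of wild type, with no detectable change in secondary structure. At 25°C, RT ln 100 gives about 11 kJ/mol, or 2.7 kcal/mol, of lost apparent transition-state stabilization. The lysine is important for catalytic efficiency and deserves follow-up, but we have not shown that it donates a proton or makes the docked contact. We should give kcat and Km separately if saturation is reachable, and confirm that NADH is saturating for the variant. For the next primers, I'd choose arginine to test whether positive charge suffices, methionine to keep the bulk without the charge, and glutamine as a neutral polar replacement.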